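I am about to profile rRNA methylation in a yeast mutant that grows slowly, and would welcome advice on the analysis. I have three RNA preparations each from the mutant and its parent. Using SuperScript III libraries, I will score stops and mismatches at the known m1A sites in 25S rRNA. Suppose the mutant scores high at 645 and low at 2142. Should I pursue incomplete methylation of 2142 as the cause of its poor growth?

A methylated molecule enters your count only when it yields a recovered cDNA that stops or carries a wrong base at the site. Your score therefore reflects detection as well as methylation. In yeast 25S rRNA, SuperScript III gives a much weaker signal at 2142 than at 645 when the two are equally methylated, so your pattern could appear without any defect. More reads would not resolve this.

First, calculate (stops + mismatches)/arriving reads for each site and preparation, counting stopped reads among the arrivals. Begin by reading each value as a plausible minimum for the fraction methylated.

Next, compare mutant and parent at 2142. Call any drop a drop in signal, because constant detection across samples is not assured even at one site.

If that lead merits the effort, delete the methyltransferase for 645 in both backgrounds, leaving 2142 as the only m1A in 25S rRNA. Purify that RNA, digest it to nucleosides and quantify m1A by liquid chromatography–mass spectrometry against an isotope-labelled standard. Pursue the methylation hypothesis if this measurement shows a deficit in the mutant.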